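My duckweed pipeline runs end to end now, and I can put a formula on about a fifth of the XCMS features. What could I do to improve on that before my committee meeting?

I'd start by collapsing the features into compounds, then run SIRIUS on those with MS/MS. A fifth is respectable for untargeted plant data, because many features are isotopes, adducts, fragments or background. Assuming you have high-resolution LC-MS data, I'd work in this order:

- Clean the list. Keep features at least three to five times above the extraction blank, with a CV under 30% in pooled QCs, and group them with CAMERA or RAMClustR.
- Check mass accuracy on known compounds. Correct any systematic offset, then search at about 3-5 ppm for an Orbitrap or 5-10 ppm for a QTOF. Wider windows mostly add wrong answers.
- Make sure weak isotope and adduct peaks survive peak picking, since isotopes help decide between formulas and CAMERA needs two related ions to infer a neutral mass. If they're in the raw data but not your table, rerun one file with centWave's prefilter = c(0, 0) and noise = 0, and see whether they return. The default prefilter can drop them in centroided TripleTOF files, though it may be harmless where intensity values are larger.
- Allow the usual adducts, including sodium, ammonium and potassium in positive mode, and formate and chloride in negative. Start with CHNOPS as the elements.
- Use SIRIUS with ZODIAC to assign formulas, including ones absent from databases. CANOPUS adds compound classes, which are useful even without names.
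- Search plant-rich resources, such as LOTUS, KNApSAcK and PlantCyc, and match spectra against GNPS and MassBank. Duckweeds are rich in apigenin and luteolin glycosides and hydroxycinnamates, so those make good checks.

If you have little MS/MS and can get one instrument day, run a pooled extract in both polarities with three to five rounds of iterative exclusion, plus an inclusion list of your important features. Longer term, growing duckweed on nitrogen-15 medium gives you nitrogen counts, but I'd present that as a plan.

With only a week, do the cleanup and then curate the 20 to 50 features that matter most to your biological question. Show the committee the counts at each step, from raw features to compounds, formulas and identities confirmed with standards, and keep your current results as the baseline.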